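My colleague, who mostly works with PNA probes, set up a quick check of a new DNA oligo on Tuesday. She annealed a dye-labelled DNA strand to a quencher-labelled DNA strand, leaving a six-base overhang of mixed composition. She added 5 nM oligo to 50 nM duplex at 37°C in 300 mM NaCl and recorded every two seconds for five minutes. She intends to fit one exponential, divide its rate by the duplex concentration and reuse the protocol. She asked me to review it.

A hasty review would reject her overhang as too short and her recording as too brief, by applying the rules for her PNA probes. Those rules matter when a DNA input binds a PNA toehold and has to displace DNA from that PNA. Under these conditions, such reactions keep speeding up through ten toehold bases, only approach 10⁵ M⁻¹s⁻¹, and take minutes to tens of minutes.

On Tuesday, however, she annealed two DNA strands. There are no PNA–DNA pairs to break, so ordinary DNA expectations apply. Six bases are typically close to saturation, with a rate constant around 10⁶ M⁻¹s⁻¹.

At her duplex concentration R of 50 nM, the expected time to 90% signal is 2.3/(kR), or about 46 seconds. Five minutes leaves room for a somewhat slower sequence, and two-second sampling resolves the rise. Her tenfold excess of duplex also justifies the single exponential.

She should fit F(t) = F₀ + A[1 − exp(−k_obs·t)], glance at the residuals as usual and report k_obs/R. I recommend going ahead with the protocol as written.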